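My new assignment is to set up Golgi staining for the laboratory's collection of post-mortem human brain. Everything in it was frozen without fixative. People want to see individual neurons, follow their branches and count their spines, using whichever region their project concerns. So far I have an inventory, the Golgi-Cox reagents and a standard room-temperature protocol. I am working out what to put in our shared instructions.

Freezing pauses a brain's digestive enzymes without destroying them, so they resume work on thawing. If I follow the standard protocol, we may see only a quarter or so of the neurons that cold staining would reveal. My instructions will therefore specify minimal thawing, 3 mm slices and regularly refreshed, chilled solution, held in a light-tight ice-water bath for 30 days. That trades some dendritic reach for far more cells and spines. Support is limited and mostly cerebellar, so I will ask users to compare matched warm and cold pieces for each new region.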